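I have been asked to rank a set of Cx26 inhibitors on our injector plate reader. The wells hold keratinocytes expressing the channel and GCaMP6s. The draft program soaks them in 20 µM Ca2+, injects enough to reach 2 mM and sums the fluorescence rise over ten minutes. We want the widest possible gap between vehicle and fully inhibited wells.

That soak could shrink the gap. Although lower Ca2+ favors opening, the summed signal largely comes from a broad wave peaking 2–3 minutes after injection, possibly through intracellular amplification. Starting at 20 µM can erase it, leaving only the brief initial spike. I will begin with 60 µM for 15 minutes and save full time courses to confirm both phases in vehicle wells. Evidence for the threshold is thin, so I will also try neighboring concentrations and keep whichever preserves the wave and best separates inhibited wells from vehicle.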